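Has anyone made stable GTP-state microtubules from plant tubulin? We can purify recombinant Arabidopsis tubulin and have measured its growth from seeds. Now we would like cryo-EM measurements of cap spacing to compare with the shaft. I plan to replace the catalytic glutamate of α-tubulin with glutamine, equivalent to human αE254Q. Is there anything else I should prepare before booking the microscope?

Prepare the asparagine mutant too. Pure human αE254Q grows curved, polymerizes and nucleates too quickly, and shows half the best mimic's expansion, about 0.8 versus 1.7 Å.

Try 20% Q with 80% N, then scan 5–30% Q at fixed total tubulin for straight growth at your own wild type's speed. Validate that choice against wild-type nucleation, stiffness and protofilament number before imaging undecorated lattices. The ratio is established only for human α1B/βIII, so your titration is essential, and plant spacing may differ.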